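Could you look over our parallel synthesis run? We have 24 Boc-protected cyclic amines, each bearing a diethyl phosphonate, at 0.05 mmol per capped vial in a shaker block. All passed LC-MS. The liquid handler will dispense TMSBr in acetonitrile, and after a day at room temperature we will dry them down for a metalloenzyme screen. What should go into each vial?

Preload each vial with dry 3-mercaptopropyl silica carrying 0.20 mmol of thiol, plus 0.20 mmol of triethylamine in dry acetonitrile. Then dispense 0.40 mmol of TMSBr at 0 °C under nitrogen and shake at room temperature. Ester cleavage releases ethyl bromide, which can ethylate your unmasked amines even without base. The thiol traps it, whereas triethylamine alone could increase the damage. Filter, evaporate, hydrolyze in aqueous methanol and desalt. Precedent is narrow, so try a few vials first, checking any product 28 mass units heavy for N-ethyl by NMR.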